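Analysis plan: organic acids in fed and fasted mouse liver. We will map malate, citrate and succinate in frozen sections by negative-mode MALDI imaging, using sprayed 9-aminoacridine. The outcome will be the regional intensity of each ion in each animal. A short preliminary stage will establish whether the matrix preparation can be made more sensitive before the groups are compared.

We will evaluate peracetic acid as an additive at 2, 3.5, 5 and 7 mM, alongside unmodified 9-aminoacridine.

The spacing follows from its behavior in sprayed norharmane. There, 5 mM increases negative-mode signal from salicylate spotted on mouse liver or kidney by a factor of about 1.5 to 3, whereas 1 mM achieves little and 10 mM forfeits the increase. A tenfold dilution series could overlook a similarly narrow response. Whether any benefit carries over to our matrix and analytes is an open question, and suppression is also possible.

Equal droplets of standards will be dried on adjacent liver sections. Each freshly made formulation will be sprayed three separate times with identical settings, and raw intensity will be compared for each acid. Coatings must be even at our pixel size, but ranking will rest on reproducible signal.

A gain will count only if it exceeds the variation between sprays without compromising the other target ions. Both groups will receive the lowest concentration that delivers the full gain, or unmodified 9-aminoacridine if none qualifies.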